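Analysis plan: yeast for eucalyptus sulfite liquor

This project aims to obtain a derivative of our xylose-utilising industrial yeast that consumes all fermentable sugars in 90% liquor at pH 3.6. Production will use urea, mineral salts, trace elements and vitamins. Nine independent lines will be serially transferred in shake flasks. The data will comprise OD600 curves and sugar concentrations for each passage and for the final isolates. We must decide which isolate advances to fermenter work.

Allocation. Six lines will receive 10 g/L yeast extract, and three will receive production supplements. Using production medium throughout risks tolerant populations that halt before xylose, which is consumed after hexoses and acetate. Enrichment should let cultures grow dense enough for selection to act on xylose use.

Passage criteria. Lines will begin in buffered 15% liquor with 20 g/L added xylose. Starting OD600 will not exceed 0.1, because larger inocula withstand inhibitors without adapting. Each plateau will be read alongside its xylose measurement. Repeated low plateaus with xylose remaining will trigger a branch into yeast extract. Liquor strength will rise once lag and final density cease improving.

Primary ranking. Isolates from all nine lines will be grown in 90% liquor with production supplements. Residual xylose and final biomass will outrank lag, since a fast starter may leave xylose untouched. Some enriched isolates are expected to succeed here and others to grow poorly. Growth on xylose in clean medium will not qualify a candidate.

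Limits. Supporting evidence is narrow, and the allocation ratio is untested. We will compare the regimes directly without assuming that nitrogen explains any difference.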